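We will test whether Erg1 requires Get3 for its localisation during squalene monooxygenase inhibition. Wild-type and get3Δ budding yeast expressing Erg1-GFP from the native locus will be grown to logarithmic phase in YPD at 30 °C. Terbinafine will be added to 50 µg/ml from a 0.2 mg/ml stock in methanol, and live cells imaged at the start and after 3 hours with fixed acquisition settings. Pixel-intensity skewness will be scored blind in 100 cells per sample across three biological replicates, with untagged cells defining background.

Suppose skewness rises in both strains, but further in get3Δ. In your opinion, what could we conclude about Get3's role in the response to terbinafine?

Pixel-intensity skewness rises when fluorescence concentrates in a few bright spots. It cannot distinguish Erg1 moving to lipid droplets from aggregation or collapse of the endoplasmic reticulum, so its meaning depends on the cells being otherwise healthy.

That makes the solvent important here. Reaching 50 µg/ml from a 0.2 mg/ml stock is a fourfold dilution, leaving the culture in **25% methanol**. Three hours at that concentration will severely stress yeast, disrupt membranes and proteins, and may kill many cells. Both strains receive it, but the effect need not cancel, because get3Δ cells have impaired membrane protein targeting and can be more sensitive to stress. Neither the starting images nor the untagged cells control for this.

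The larger rise would show only that the strains respond differently to the mixture. It would not establish a role for Get3 in the response to terbinafine.

Repeat with a 10 mg/ml stock, giving 0.5% methanol, and include matched solvent-only cultures and a viability stain. Then compare the drug-minus-solvent change between strains.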